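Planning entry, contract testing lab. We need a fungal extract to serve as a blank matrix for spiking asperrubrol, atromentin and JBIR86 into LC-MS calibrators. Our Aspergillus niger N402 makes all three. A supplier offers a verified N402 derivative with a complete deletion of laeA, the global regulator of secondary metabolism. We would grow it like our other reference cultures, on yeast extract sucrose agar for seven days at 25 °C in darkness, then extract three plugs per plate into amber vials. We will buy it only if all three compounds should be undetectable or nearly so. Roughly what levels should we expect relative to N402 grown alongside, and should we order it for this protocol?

We need near absence of three separate compounds, so even one persisting would spoil the purchase. The attraction is clear enough: LaeA supports expression of many biosynthetic clusters, and losing it can silence them. With a verified complete deletion, we needn't worry about residual protein, and the shared N402 background makes the comparison fair.

But the biosynthetic genes are all still there. Calling LaeA a global regulator tells us that it influences many pathways, without making it indispensable to each under every condition. Those clusters also respond to carbon, nitrogen, pH and developmental state. Even if all three products vanished from the mutant on a leaner medium, we couldn't assume that would carry over to our plates.

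And our plates are the difficulty. Yeast extract sucrose agar is very rich in sugar and complex nutrients, and we use it precisely because it drives secondary metabolism hard. It is a likely setting for nutritional signals to bypass the need for LaeA. Seven days also allows plenty of accumulation. Since LC-MS will see a small fraction of the parental amount, even a real tenfold reduction could leave peaks that bias our lowest calibrators.

Could the rest of the protocol change that? Darkness and 25 °C are ordinary production conditions and give us no reason to expect silencing. Three plugs average some variation across the colony, and amber vials protect whatever has been made. Altered growth or ion suppression might shift the apparent amounts, but would hardly erase three different analytes.

We should not order it for this protocol. On yeast extract sucrose agar, our forecast is that all three compounds remain readily detectable, at roughly the same order of magnitude as in N402. The individual ratios are uncertain, and bypass of LaeA is an inference, but we can be fairly confident that the extract would not qualify as a blank.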